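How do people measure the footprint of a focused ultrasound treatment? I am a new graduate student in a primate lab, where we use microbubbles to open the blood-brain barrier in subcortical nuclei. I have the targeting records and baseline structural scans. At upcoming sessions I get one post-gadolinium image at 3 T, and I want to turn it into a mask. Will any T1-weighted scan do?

The sequence matters a lot. Ask for 3D variable-flip-angle turbo spin echo with T1 weighting (Siemens calls it T1-SPACE), using TR around 700 ms and TE around 6.4 ms. You have two obstacles: anatomical contrast hides subtle leaks on MPRAGE, and gadolinium in vessels looks like leakage. FLASH only addresses the first. SPACE suppresses flowing blood too, so mask the foci that remain, excluding slow veins and choroid plexus. Experience varies among groups, so try both SPACE and gradient echo initially, in alternating order, and compare the target with the untreated side.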